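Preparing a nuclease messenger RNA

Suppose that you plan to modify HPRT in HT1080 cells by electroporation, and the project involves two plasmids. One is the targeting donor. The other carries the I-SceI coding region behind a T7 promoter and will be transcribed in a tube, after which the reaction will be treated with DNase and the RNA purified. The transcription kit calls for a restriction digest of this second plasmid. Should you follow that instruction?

Yes. Whether a plasmid should be cut beforehand depends on its job. The one that suffers is the donor. In electroporated HT1080 cells, an HPRT donor opened in advance yields roughly a third as many resistant colonies as a circular donor accompanied by an I-SceI expression plasmid, and few or none are targeted.

A transcription template, however, never has to enter a cell or recombine with a chromosome. Its work is finished when the DNase goes in. It also needs an end, because on a circle the polymerase can continue into the vector and make long transcripts of mixed sizes.

Digest the template to completion at a unique site downstream of the transcribed region, choosing an enzyme that leaves blunt ends or 5′ overhangs. Confirm digestion on a gel and purify the DNA. Transcribe it, provide a cap and poly(A) tail, remove the template and clean up the RNA. Linearize the template just as the kit directs, then electroporate 1 to 5 micrograms of the mRNA with the circular donor.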